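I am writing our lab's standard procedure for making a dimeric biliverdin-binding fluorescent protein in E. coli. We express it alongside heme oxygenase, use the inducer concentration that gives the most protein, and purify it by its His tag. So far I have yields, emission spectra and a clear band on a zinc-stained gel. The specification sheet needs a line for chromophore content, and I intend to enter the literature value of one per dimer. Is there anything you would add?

Leave that line blank until you have measured it. Chromophore content can change severalfold with induction strength, probably because rapid protein synthesis outruns the biliverdin supply. Your highest-yielding condition may give mostly empty protein. Emission and zinc staining show that some chains carry chromophore, but they cannot tell you what proportion.

1. Grow cultures at your usual inducer concentration and at one tenth of it, keeping everything else the same. This step matters most. For smURFP grown for 72 hours at 37 °C, expect around a fifth of chains to be loaded at 0.02% arabinose and the large majority at 0.002%.
2. Purify both batches and run denaturing intact-protein LC-MS. Find the empty (apo) chain and the loaded (holo) chain, about 583 Da heavier. Sum the spectra across the elution of both before deconvoluting.
3. Calculate f = holo/(apo + holo), which assumes that the forms ionize similarly. Your specification is 2f chromophores per dimer. Any f above 0.5 means that some dimers carry two.
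4. Choose your standard induction on loading as well as yield.
5. If you need nearly complete loading, mix the weakly induced protein at 40 µM with 400 µM biliverdin in PBS containing 10% fetal bovine serum. Shake for 24 hours at 37 °C, then remove serum and free pigment on nickel resin.
6. Repeat the LC-MS. The apo peak should shrink, and chromophore absorbance per unit of total protein should rise.

Make the measurement part of every batch. The expectations above come from limited work on smURFP, so a different protein, strain or promoter needs its own titration. The incubation is only known to saturate material that is already well loaded, and it may not help a variant that cannot attach biliverdin. If your protein binds the pigment noncovalently, denaturation will release it and you will need another assay.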